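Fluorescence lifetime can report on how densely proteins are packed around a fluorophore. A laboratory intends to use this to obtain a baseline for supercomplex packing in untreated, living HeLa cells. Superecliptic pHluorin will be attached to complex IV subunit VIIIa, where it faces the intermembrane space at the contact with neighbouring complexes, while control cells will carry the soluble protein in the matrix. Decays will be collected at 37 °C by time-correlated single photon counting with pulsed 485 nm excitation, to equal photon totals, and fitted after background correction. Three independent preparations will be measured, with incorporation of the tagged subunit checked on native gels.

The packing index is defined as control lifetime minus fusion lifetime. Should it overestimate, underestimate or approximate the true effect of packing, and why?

The index should approximate the effect of packing, measured relative to the soluble probe's surroundings. Dense protein around the fusion raises the local refractive index and speeds emission, so its lifetime should be shorter and the index positive.

The pH difference deserves a thought, since the matrix is at roughly pH 7.8, the intermembrane space is nearer 7.0, and the probe's pKa is about 7.1. To bias the index substantially, however, pH must change how quickly the emitting molecules decay. Light at 485 nm excites the deprotonated chromophore almost exclusively, while the protonated form barely absorbs and contributes very few photons. Lower pH therefore mainly reduces the number of molecules emitting, and essentially the same species is timed in both compartments.

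The fusion may be roughly half as bright per molecule, but lifetime does not depend on the number of emitters. Collecting equal photon totals and correcting for background keeps the fits comparable, so the main cost of the lower pH is a longer acquisition.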